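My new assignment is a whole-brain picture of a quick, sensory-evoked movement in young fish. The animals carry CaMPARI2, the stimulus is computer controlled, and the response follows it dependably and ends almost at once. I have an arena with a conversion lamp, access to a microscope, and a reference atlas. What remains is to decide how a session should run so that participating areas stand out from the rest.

The natural first attempt is to fire the lamp right behind the movement, chasing the calcium before it disappears. I would lose signal that way. This sensor's readiness to convert lags the behavior, making 500-750 ms after the stimulus a better starting point than 250 ms, both for enrichment and for agreement across fish.

That range is not universal, and results elsewhere have been inconsistent. My first task is thus to name a few areas that must respond and examine them at delays of 250, 500, 750 and 1,000 ms, using around ten animals per delay.

Unless that points elsewhere, each trial will have the lamp on from 750 to 1,000 ms. I want about a hundred trials at 45-s intervals, with a measured 405-nm irradiance near 1.1 W/cm². A handful of long exposures would be noisier.

My comparison group will be lit during the 250 ms preceding each stimulus, and should respond just as frequently. Once the brains are aligned, each area's red/green value, R, becomes log2(R / median control R), which is what I will plot.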